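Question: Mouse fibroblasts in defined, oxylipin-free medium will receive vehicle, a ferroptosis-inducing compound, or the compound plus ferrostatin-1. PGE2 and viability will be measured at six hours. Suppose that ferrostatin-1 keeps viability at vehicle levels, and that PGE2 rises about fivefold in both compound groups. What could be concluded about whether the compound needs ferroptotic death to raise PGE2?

Model answer: The argument uses a single blocker, which can mislead if it alters the readout by a second route. Bafilomycin, for instance, blocks lysosomal digestion but probably also holds proteins in the Golgi, concealing their usual destination. Ferrostatin-1 likewise has another action, since it can lower basal prostaglandin release and thereby imitate rescue.

For that to deceive us, however, there must be a fall in PGE2 that we attribute to preventing ferroptosis. Here PGE2 stays high. Basal suppression may well be occurring, but it cannot create a fivefold rise in protected cells. Nor can the rise be unconsumed PGE2 from the medium, which supplied none.

The three groups therefore answer the question as they stand. The compound can raise PGE2 while the cells remain alive, so ferroptotic death is not required.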